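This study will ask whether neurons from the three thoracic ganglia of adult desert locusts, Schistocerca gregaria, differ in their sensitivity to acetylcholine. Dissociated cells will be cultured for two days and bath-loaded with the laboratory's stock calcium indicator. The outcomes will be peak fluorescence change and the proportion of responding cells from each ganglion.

Cal-520 AM will be the first-choice indicator, and it will be tested beside the stock dye before ganglia are compared. Several common AM dyes give inadequate cytosolic signal in migratory locust cultures, including thoracic ones, so responsive neurons can be scored as insensitive. Cal-520 works in fifth instar Locusta antennal lobe neurons cultured for at least a week, but transfer to our preparation cannot be assumed.

Matched samples will receive stock dye, Cal-520 AM or no dye. Cal-520 loading will use 8 µM for 90 minutes at 30 °C, following a 10 minute wash, both in L15 with 10 mM HEPES at pH 7.3. After a normal session length, each sample will receive vehicle, 10 µM carbachol and finally 5 µM calcimycin in calcium-containing medium.

Passing requires diffuse fluorescence and both responses clearly above vehicle and unloaded controls. The stock dye will be retained if it passes and reveals roughly as many responders as Cal-520. Otherwise, Cal-520 will be used if it passes. Failure of both will prompt inspection of loading, cell health, reagents and optics. The main analysis will include only cells with a clear terminal calcimycin response.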